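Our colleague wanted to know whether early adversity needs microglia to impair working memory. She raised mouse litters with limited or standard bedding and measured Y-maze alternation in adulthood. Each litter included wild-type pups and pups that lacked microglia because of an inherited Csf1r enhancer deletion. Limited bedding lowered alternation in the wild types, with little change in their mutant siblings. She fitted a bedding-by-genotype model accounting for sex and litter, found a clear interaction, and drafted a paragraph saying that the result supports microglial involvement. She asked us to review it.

Her analysis is appropriate, and the paragraph can stand. The question to ask of any depletion experiment is whether the comparison animals experienced something besides the intended stress that could have helped cause their deficit.

That can be a problem when microglia are removed with neonatal clodronate liposomes. Control pups then undergo anesthesia and injection and receive empty liposomes, which can themselves alter microglia. An apparent rescue could mean that depletion blocked the combined effect of stress and delivery. Such experiments need saline and uninjected groups in each rearing condition.

In her mice, the absence of microglia was inherited. No vehicle or injection was involved, so the wild-type comparison already measures what limited bedding does in uninjected animals. Adding saline or liposome groups would test a procedure that none of her mice underwent.

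She should report the limited-bedding mean minus the standard-bedding mean for each genotype and sex, followed by the interaction contrast and its confidence interval. As usual, she should show the standard-bedding scores so that readers can judge any effect of the mutation itself, and note that lifelong absence does not identify when microglia matter.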